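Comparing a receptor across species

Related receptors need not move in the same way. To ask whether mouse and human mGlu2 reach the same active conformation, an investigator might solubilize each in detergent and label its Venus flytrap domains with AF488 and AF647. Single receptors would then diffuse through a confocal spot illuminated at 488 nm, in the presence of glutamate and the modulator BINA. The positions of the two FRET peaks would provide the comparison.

Give both preparations 1 µM BINA in place of the customary 10 µM. Although unlabeled, BINA raises the fluorescent background when added to solubilized mGlu2 under 488 nm light, an observation drawn from laboratory practice rather than systematic measurement. Bursts from picomolar receptors must stand above that background. The lower dose gives usable histograms and, with saturating glutamate, still promotes full domain reorientation. Reserve 10 µM for Cy3B or AF546 excited at 535 nm. For this comparison, record both species in 10 mM glutamate with 1 µM BINA.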